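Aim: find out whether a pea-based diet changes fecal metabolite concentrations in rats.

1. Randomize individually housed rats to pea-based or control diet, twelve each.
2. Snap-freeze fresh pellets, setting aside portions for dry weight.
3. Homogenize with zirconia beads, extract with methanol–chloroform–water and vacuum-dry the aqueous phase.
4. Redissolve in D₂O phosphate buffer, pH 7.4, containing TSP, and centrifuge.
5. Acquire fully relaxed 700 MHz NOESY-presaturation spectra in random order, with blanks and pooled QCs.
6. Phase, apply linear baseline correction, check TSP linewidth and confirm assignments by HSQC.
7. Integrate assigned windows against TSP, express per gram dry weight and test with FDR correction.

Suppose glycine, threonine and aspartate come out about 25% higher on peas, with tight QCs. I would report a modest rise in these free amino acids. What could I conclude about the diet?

Before interpreting the diet, consider what contributes to those integrals. Full relaxation removes most saturation bias, and dry-weight normalization handles differences in fecal water. Protein binding could compromise TSP, but your linewidth check makes that unlikely. Snap-freezing limits continued microbial metabolism, and buffering limits peak movement.

The harder issue is signal underneath the peaks. Methanol–chloroform extraction removes most intact protein and lipid, but soluble peptides and carbohydrates can remain in the aqueous phase. A pea diet could plausibly change both, through incompletely digested protein and fibre fragments. NOESY-presaturation retains their broad signals, and a linear baseline cannot remove uneven humps, so window integration counts them as metabolite. Glycine near 3.56 ppm sits among carbohydrate resonances, threonine near 1.33 ppm overlaps lactate and peptide signals, and aspartate's weak multiplets near 2.7 to 2.8 ppm are sensitive to small background changes. A raised background could therefore produce a similar modest increase in all three without any change in the free compounds.

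Your checks do not exclude this. Pooled QCs show precision, and would be just as tight with a reproducible background. Blanks lack the fecal material responsible. HSQC confirms that the amino acids are present, but does not establish what share of each integral belongs to them.

I think the risk is substantial enough to withhold the amino acid claim, although the rise could be real. For now, you could conclude that the diet changes the extract's signal in those regions. I would add one check: quantify the three amino acids in unhydrolysed portions of the extracts by LC-MS with isotope-labelled internal standards. If the increase persists, report that the pea diet raises their free concentrations per gram of dry feces. That would still leave open whether the cause is intake, absorption or microbial metabolism, and would not establish poorer protein digestion.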